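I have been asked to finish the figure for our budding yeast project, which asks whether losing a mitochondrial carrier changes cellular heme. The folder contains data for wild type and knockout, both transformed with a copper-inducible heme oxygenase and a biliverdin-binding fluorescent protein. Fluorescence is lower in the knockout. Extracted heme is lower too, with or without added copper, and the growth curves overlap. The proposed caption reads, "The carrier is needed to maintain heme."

Which of these cultures lacked the oxygenase gene? None did. Withholding copper can leave some enzyme destroying heme, and the knockout may respond differently from wild type. Extraction and healthy growth cannot exclude that. Without the reporter, this deficit could persist, vanish or become a surplus.

I need empty-vector versions of both strains, grown in replicate beside induced and uninduced reporter cultures. I will assay heme chemically, normalize to biomass and compare knockout/wild-type ratios. The empty-vector ratio will decide the caption. For now, I can describe only reporter-carrying yeast.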